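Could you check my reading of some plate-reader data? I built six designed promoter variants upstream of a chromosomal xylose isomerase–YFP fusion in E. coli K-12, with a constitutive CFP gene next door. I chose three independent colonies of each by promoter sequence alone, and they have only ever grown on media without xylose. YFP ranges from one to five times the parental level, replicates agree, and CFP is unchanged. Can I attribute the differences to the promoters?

Yes. An unchanged neighboring marker becomes misleading when cells have been selected for making more of a product. Selection then enriches duplications of the useful gene, including those that leave the marker behind, and you would need to measure the gene's dosage directly. Your strains never needed the isomerase, and you picked them without regard to brightness. Nothing favored extra copies, so the ordinary comparison applies.

1. Grow the variants, the parent and a nonfluorescent control in the same xylose-free medium.
2. Read them at similar densities in exponential phase, because differences in growth distort fluorescence.
3. Subtract the medium blanks, divide fluorescence by optical density, and subtract the corresponding value for the nonfluorescent control.
4. Divide each variant's corrected YFP by the parent's, using CFP to check for general shifts in expression.
5. Report the mean and spread across the three independent colonies.

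Agreement among those colonies also argues against a stray change in any one isolate. You can present the ratios as the effects of your promoter variants in this medium.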